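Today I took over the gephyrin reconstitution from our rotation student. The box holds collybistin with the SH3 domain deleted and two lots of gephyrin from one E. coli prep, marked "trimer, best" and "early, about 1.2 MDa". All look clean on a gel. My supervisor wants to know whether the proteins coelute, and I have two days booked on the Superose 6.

Most people would thaw "best" and add collybistin, but I'd expect two separate peaks. Losing SH3 doesn't make collybistin stay with trimers on a column. It takes higher gephyrin oligomers or brain lipids, ideally both.

So I'll thaw "early" too and test both lots with and without Folch I in 1% dodecyl maltoside. Proteins and lipid go in at around 17 µM apiece, followed by half an hour on ice and a spin. Micelle runs need 0.01% detergent. I'll believe a void complex once it contains both proteins and exceeds identically treated solo injections.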